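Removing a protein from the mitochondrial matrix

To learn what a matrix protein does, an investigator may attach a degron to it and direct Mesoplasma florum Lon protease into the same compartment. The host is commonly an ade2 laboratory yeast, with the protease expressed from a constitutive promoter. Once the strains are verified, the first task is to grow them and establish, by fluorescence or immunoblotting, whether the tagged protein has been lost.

The outcome depends chiefly on adenine. In these cells, degradation becomes detectable only as adenine is exhausted and growth slows, even with the ADH1 promoter driving the protease. The customary mid-log harvest, or adenine-supplemented YPD, can make a working system appear inactive.

Prepare 0.67% yeast nitrogen base without amino acids, 2% glucose and just 19 mg/L adenine. Add 380 mg/L leucine, 76 mg/L of each other standard amino acid, 7.6 mg/L para-aminobenzoic acid and, for ura3 strains, 76 mg/L uracil. Inoculate a fresh colony into 5 mL in a 50 mL tube. Shake at 30°C and 180 rpm for 16–18 hours, and do not dilute back.

Reddening signals adenine depletion and should not be suppressed. Before harvesting, image a tagged GFP reporter, which should be dim in most cells. Examine protease-free and degron-free controls at the same time, because untagged mitochondrial GFP brightens under these conditions.

The mechanism is unknown, and the evidence comes mainly from imaging W303 ade2 cells. Adenine prototrophs and unsupplemented YPD are untested, so check either with the reporter first.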